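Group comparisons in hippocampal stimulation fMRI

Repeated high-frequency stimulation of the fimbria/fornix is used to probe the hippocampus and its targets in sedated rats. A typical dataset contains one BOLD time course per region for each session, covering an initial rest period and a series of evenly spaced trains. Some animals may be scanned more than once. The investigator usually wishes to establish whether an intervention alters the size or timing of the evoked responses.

Sessions must be sorted before averaging. Approximately half show a prolonged first hippocampal response, attributed to afterdischarges. Their late responses are larger in the hippocampus and can be smaller prefrontally, so omitting early trains still leaves two populations mixed.

1. Normalize to the initial baseline, avoiding filters that remove sustained elevations.
2. Blind to group, separate prompt from delayed recovery after the first hippocampal response, provided two clusters exist. Label every scan afresh, since animals can switch, and apply the label to all regions.
3. Convert responses to 100 × (signal / baseline − 1), taking the preceding 12 seconds as baseline.
4. Average each animal's stable late trains (five to ten, for ten trains a minute apart).
5. Compare amplitude and time to peak between treatments within a class. If only the prolonged class is large enough, restrict conclusions to it.

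Include class counts and an all-animal analysis, because interventions that affect class membership can bias step 5. Support comes from small medetomidine experiments, and electrophysiological confirmation is advisable.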